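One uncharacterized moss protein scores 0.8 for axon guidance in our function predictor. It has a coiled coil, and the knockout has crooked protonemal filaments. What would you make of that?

My best bet is that it's a cytoskeleton-associated protein involved in steering tip growth. Moss has no axons, so the label probably reflects machinery shared with neurons, or just the coiled coil, which readily produces spurious matches. The knockout is the stronger evidence, and crooked protonemata point first to microtubules, then to actin or wall deposition.

Mask the coiled coil and rerun the prediction. If the score collapses, give the label little weight. If it holds, replace axon guidance with its most specific GO ancestors that occur in plants, such as cell morphogenesis, keeping the original on record and treating the replacements as hypotheses. Then try HHpred and Foldseek, trusting mainly hits outside the coil, and look for Arabidopsis orthologs.

At the bench, confirm the phenotype in an independent line or by complementation, and tag the protein at its native locus, ideally alongside a tubulin or Lifeact marker. Film mutant and wild-type tips every five to ten minutes for several hours. A wandering apex suggests a steering defect, kinks at oblique cross walls suggest misplaced divisions, and swelling or bursting suggests a weak wall. Compare the same cell type at the same age, since caulonemata normally have oblique walls.

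Low-dose oryzalin and latrunculin B series would help separate the two cytoskeletal systems, with mutant hypersensitivity pointing to the one involved. If localization and drugs are uninformative, use the tagged line for a pulldown with mass spectrometry to find its partners.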